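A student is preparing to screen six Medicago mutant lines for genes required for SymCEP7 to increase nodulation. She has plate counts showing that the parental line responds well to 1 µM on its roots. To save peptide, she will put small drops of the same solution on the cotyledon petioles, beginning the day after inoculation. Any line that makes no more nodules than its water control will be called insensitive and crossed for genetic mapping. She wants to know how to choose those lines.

**1. What would a quick shortlist get wrong?**

It could label normal responders as insensitive, because even the parent should gain no nodules. Petiole SymCEP7 is stimulatory from 10 pM to 10 nM, shows no effect at 100 nM, and makes nodules scarcer and later at 1 µM. Bypassing the root endodermis probably gives easier access to the shoot receptor CRA2, although the inhibition remains unexplained. Her late start may also miss the roughly 48-hour period in which the root zone is susceptible.

**2. How should she establish a usable screen?**

She should first give the parent water or a tenfold series covering 1 pM to 1 µM, using about 24 plants per level and repeating independently. Accurately diluted 10 nM serves as the positive control. Seedlings belong on sloped, nitrogen-free agar with their shoots clear of it. At four days old, each receives 10 µl on the petioles, restored to that volume daily for five days without runoff.

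Treatment must begin by inoculation, or at least 48 hours beforehand for root comparisons. The timing rule is only lightly tested, and comparing start days would verify it. She should score at 14 days and once or twice earlier to reveal slowing. Dose should be categorical, with two-sided comparisons against water, because a single trend obscures the change of sign. One-sided tests suit only a replication with directions declared beforehand, upward at 10 nM or downward at 1 µM.

**3. When does a line deserve mapping?**

It qualifies when it repeatedly responds less than the parent at a dose that clearly promotes nodulation in the parent. After a flat or negative response, she should try weaker solutions, since a hypersensitive line might already be past its promoting range. She should validate the assay by confirming that cra2 shows no promotion and that, after 48 hours, 10 nM raises shoot miR2111 precursors in wild type but not cra2. Local effects such as lateral root inhibition are no substitute readout. Changing the species, peptide, hydroxylation pattern or growing conditions requires recalibration.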